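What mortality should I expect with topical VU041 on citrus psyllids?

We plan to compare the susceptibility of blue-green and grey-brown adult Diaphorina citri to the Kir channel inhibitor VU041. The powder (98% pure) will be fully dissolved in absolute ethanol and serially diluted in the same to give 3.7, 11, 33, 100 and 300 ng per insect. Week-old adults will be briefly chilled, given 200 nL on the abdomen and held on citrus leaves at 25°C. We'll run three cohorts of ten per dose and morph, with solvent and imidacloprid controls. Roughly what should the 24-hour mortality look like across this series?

Start with what the top dose amounts to. Putting 300 ng in 200 nL gives 1.5 mg/mL, roughly 4 mM, and since your powder will be fully dissolved and 98% pure, the droplet should contain what you intend. An adult psyllid weighs around half a milligram, so the series tops out near 0.6 µg per milligram of insect. That would be an enormous dose of imidacloprid, but VU041 inhibits its channels at roughly micromolar concentrations and needs much greater internal exposure.

Delivery therefore matters most. The droplet evaporates quickly, leaving a lipophilic compound on a waxy abdomen, and ethanol is a fairly poor solvent for that wax. Much of the dose could stay outside or lodge in the cuticle, while whatever trickles through faces oxidative metabolism, with no synergist to slow it. Kir inhibition also disrupts excretion and feeding, which can take time to kill. Psyllids resting on leaves at 25°C could be impaired and still be alive the next day.

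Could handling push the numbers up instead? The droplet is large for this insect, but brief chilling and a volatile carrier should be tolerable for week-old adults, and your solvent control will show any losses. Colour morph could shift susceptibility through body size or detoxification, though a modest shift near the bottom of a response curve would be hard to detect with thirty insects per group.

I would expect a low, nearly flat response in both morphs: around 0 to 15% mortality through 100 ng, much like the solvent control, and probably under 30% at 300 ng, while an adequate imidacloprid dose kills most insects. I am fairly confident the series will fall short of an LD50, though less sure of the percentages because uptake is unknown. The risk is that two flat lines get read as equal susceptibility, so run one cohort of each morph at 300 ng beside solvent before committing to the full comparison.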